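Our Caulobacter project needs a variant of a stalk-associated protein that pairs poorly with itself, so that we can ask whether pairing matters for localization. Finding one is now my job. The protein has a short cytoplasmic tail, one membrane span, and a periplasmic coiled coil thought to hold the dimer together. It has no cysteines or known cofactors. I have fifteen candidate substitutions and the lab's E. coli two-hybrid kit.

The choice that matters most is what I clone. With the membrane span attached, all fifteen could look like wild type, and I might discard the very variant we need. Crowding in the membrane may keep the reporter saturated, although that explanation is unproven.

So I will keep everything from the helix's periplasmic edge to the C-terminus and leave out any signal peptide. I want this piece stranded in the cytoplasm. It gets an N-terminal T18 in one plasmid and T25 in the other, with matching substitutions.

Once wild type clearly outshines empty vectors, I can score candidates beside it after a night at 30°C on 40 µg/mL X-gal with 100 µM IPTG. Pale candidates that remain intact on an immunoblot go forward, even if their parallel full-length fusions are dark blue.

This approach has little testing behind it, so I will crosslink full-length versions of pale and blue candidates in Caulobacter before studying localization. Crosslinking is also my fallback if the wild-type fragment gives nothing, as it might if the membrane span really drives pairing.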